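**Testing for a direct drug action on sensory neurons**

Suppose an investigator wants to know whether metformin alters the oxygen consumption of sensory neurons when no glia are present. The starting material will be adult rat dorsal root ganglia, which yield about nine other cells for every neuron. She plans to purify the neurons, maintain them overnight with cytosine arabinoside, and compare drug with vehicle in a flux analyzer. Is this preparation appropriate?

A flux analyzer records the oxygen removed from the medium by all the cells in a well, and each cell's demand can depend on what its neighbors release. Glia can thus enter a measurement either by respiring or by influencing the neurons.

When only their respiration is of concern, purification is often unnecessary. In next-day adult rat cultures containing cytosine arabinoside, wells stripped of most neurons use little oxygen. An investigator can confirm this by washing neurons out of sister wells, and retain the mixed preparation if the remainder is too small to explain her effect.

The present question, however, specifies that glia be absent. Even cells with negligible respiration might respond to metformin and signal to nearby neurons, so measuring their oxygen use would not answer it.

The investigator should purify the neurons as planned, verify purity with NeuN and DAPI, and divide each animal's preparation between drug and vehicle. She should then compare oxygen consumption per neuron in those purified wells.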